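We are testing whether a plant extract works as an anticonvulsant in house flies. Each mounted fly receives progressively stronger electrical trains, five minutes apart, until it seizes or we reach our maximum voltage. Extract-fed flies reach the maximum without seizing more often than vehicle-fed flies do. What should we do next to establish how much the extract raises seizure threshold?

First test whether the resistance depends on your schedule. Limited Drosophila evidence suggests that weak trains suppress later seizures despite rests, unequally across genotypes. Your extract might similarly strengthen that protection without raising the initial threshold.

Randomize fresh flies from each diet between your existing series and one beginning comfortably above the usual seizure voltage, with the same maximum. Compare the fractions seizing under both. If the extract protects under both schedules, lower baseline susceptibility is supported. If it protects only after weak trains, do not report a raised threshold.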